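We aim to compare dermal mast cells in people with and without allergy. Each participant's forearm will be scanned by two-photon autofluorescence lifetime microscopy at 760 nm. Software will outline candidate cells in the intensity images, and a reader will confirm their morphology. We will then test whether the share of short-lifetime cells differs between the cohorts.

Detection will be tuned to long-lifetime cells before the cohorts are compared. In living skin they yield only about 40% as many photons as short-lifetime cells, reversing the order in unsensitized cultures. A cutoff suited to obvious cells would therefore inflate the short-lifetime share. Because evidence in allergy is limited, each cohort will have a depth-matched pilot. At constant, safe power, we will multiply pilot exposure by required photons divided by the long group's binned count, and place the threshold below that group's intensity. If longer, lower-threshold rescans raise its share, we will revise both settings.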